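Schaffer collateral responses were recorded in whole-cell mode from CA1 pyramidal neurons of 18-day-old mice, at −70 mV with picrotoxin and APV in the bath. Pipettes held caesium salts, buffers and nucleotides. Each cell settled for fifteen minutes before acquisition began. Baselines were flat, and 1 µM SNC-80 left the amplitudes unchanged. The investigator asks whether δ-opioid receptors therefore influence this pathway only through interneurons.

Repeat the experiment with 0.1 mM spermine in the internal before drawing that conclusion. The reason follows from what sets the amplitude.

Let M be the response without polyamine block, and let b be the fraction suppressed through block of calcium-permeable AMPA receptors. The measured response is M(1 − b). A drug that removes the block, as δ agonists appear to, can multiply it by at most 1/(1 − b).

If b is one half, there is room for a doubling. Now let a spermine-free pipette dilute the cell's polyamines until b approaches zero. The doubling happens during settling, the trace flattens at M, and the available drug gain falls to one. Thus a steady baseline and a null result can share a cause, even at −70 mV. With block maintained, SNC-80 can add roughly half again despite picrotoxin.

This mechanism is inferred, and reports conflict, so test it by interleaving both internals. Record immediately and calculate mean(10–15 minutes)/mean(first 30 seconds) before dosing. The model predicts a ratio near one followed by enhancement with spermine, and early growth followed by little enhancement without it.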